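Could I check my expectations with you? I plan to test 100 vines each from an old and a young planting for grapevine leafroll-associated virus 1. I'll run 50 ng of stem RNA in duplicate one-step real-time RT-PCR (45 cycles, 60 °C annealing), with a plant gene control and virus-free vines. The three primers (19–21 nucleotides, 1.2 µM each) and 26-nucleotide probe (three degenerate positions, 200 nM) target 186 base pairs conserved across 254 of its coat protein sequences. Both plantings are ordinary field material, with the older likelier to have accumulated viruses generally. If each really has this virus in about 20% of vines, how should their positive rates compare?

I'm looking for anything that would make the assay behave differently in the two plantings when their true prevalence is the same. My first thought is that the older vines may carry more related viruses, including other leafroll viruses, and virus-free controls wouldn't reveal a cross-reaction with those. A false signal, though, needs both a forward and a reverse primer to work at 60 °C and the 26-nucleotide probe to bind between them. Leafroll species differ considerably in their coat protein nucleotide sequences. Generous primer concentrations and three degenerate probe positions are unlikely to bridge that gap, and any primer dimers appearing over 45 cycles wouldn't ordinarily generate probe fluorescence. To lift the old planting from 20% to 30%, about one in eight of its uninfected vines would have to cross-react, and I see no reason to expect that.

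Then I wonder about missed infections. Older vines could hold more diverse variants, but a target conserved across 254 sequences, with an extra primer and a degenerate probe, is good protection against that. Recently infected vines could have low or patchy virus levels, perhaps more often in the young planting. With phloem-containing stem tissue and a sensitive assay, however, even a tenfold lower concentration adds only about 3.3 cycles and would usually leave the call positive. I'd sample mature stems from both plantings in the same season.

So I expect about the same positive rate in each, near 20 of 100 vines, with no built-in excess in the older planting. Sampling alone gives each count a standard deviation of about four, so roughly 12 to 28 positives would be unsurprising, as would a gap between plantings of up to about 11 percentage points.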